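A hasty reader would decide that Site 1 of E. coli RNA polymerase, which binds the stress signal ppGpp, matters little for surviving DNA damage, since its traditional mutant is only mildly sensitive. But that mutant may still bind some signal. Disrupting the pocket that recognises guanine makes cells nearly as sensitive as having no ppGpp.

When an outcome persists after its possible cause has been "removed", the removal may simply have been incomplete. A worked case from genetics shows how to anticipate this.

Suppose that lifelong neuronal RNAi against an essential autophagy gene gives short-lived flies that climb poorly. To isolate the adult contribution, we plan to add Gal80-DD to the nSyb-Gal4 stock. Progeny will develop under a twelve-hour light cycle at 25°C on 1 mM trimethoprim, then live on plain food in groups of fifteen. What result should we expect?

Here the supposedly removed cause is developmental knockdown, and the persisting outcome would be a sick adult. If repression is incomplete, the new flies may resemble the lifelong knockdowns because they too experience RNAi as larvae. Expect early weakness and short lives, even if most pupae eclose. We would be tempted to dismiss development, just as the hasty reader dismisses Site 1.

Repression is indeed incomplete under these conditions: trimethoprim at 25°C leaves nSyb-Gal4 substantially active. To isolate the adult contribution more closely, combine 1 mM trimethoprim with rearing at 18°C, and change to plain food at 25°C only at eclosion. Climbing should then match control-RNAi flies on day 1, with any decline following later. Verify that starting point, and stain larvae and day-1 brains for autophagy markers, which can expose early knockdown that a reporter misses.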